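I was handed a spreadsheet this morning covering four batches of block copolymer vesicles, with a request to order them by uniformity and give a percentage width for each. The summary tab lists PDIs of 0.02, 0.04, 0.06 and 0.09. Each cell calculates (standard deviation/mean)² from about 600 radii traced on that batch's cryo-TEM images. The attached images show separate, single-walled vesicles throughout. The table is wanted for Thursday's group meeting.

My instinct is to sort the column and take square roots. Is there any reason not to? There would be if these indices came from dynamic light scattering. That PDI is inferred from an intensity-weighted decay, where aggregates count heavily and small particles hardly count, so close values can swap places and a low one can conceal a broad batch.

These cells, though, are calculated from individually measured radii. There are several hundred per batch, the vesicles were frozen without drying, and their morphology is visible. No correlation decay enters the calculation. The square root simply returns the standard deviation over the mean, which is exactly the width requested.

So I will go ahead. In the listed order, the widths are about 14%, 20%, 24% and 30%, running from most to least uniform. I can describe the first batch as relatively narrow and the last as broad. My caption will give the definition, the imaging method and the number counted, and I can send the table today.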